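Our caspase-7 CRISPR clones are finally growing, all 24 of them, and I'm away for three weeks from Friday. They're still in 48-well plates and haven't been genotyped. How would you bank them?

I'd freeze all 24 in cryovials by Thursday and genotype when you return. Move the fastest into 24-well plates if time allows, and feed everything the day before freezing.

Harvest at about 70 to 90% confluence, keeping a tenth of each clone as a matching labelled pellet at −20 °C for PCR. Resuspend the rest in 250 to 500 µL of 90% serum with 10% DMSO, making two vials where numbers permit. Cool overnight in a freezing container at −80 °C. Liquid nitrogen is best afterwards, but three weeks at −80 °C is fine.

Very sparse clones are safer left with a colleague to feed and freeze later. Once back, genotype the pellets first and thaw only the winners, into 48-well plates so they recover at a comfortable density.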